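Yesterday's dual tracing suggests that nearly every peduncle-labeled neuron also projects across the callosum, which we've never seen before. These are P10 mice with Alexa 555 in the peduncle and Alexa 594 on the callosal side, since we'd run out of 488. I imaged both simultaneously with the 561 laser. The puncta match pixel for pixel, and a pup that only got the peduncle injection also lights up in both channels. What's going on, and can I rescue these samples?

This is almost certainly spectral bleed-through. The 561 laser excites both dyes, and Alexa 555 has a long emission tail that reaches well into the 594 detection window. Your peduncle-only pup shows that one dye is enough to produce both signals, and the pixel-for-pixel match fits. The samples are probably rescuable by reimaging.

- Try sequential acquisition first. Excite 555 at 561 nm, or 514 to 543 nm if available, and collect a narrow band, about 570 to 590 nm. Then excite 594 with a 594 nm laser and collect about 620 to 680 nm. Sequential scans using 561 for both will not fix it.
- If you only have 561, use a spectral detector and linear unmixing. Take reference spectra from the peduncle-only pup, a 594-only sample and unlabeled tissue, all with identical settings and no saturated pixels. Without a callosal-only pup, cortex far from any peduncle-labeled cells or a spot of tracer on a slide can supply the 594 reference.
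- With ordinary detectors, measure each dye's contribution to both channels in those controls and unmix in Fiji. This may also rescue yesterday's images if they are unsaturated and the settings match, though weak double labeling will remain uncertain.

For a quick check, plot background-subtracted intensity in one channel against the other for each cell. Cells containing only 555 will fall on the same line as the peduncle-only control, while cells with real 594 will sit off it. Whichever method you use, accept it only when that control looks blank in the 594 channel and callosal neurons in layers 2/3 look blank in the 555 channel. You should then see largely separate populations, with peduncle-labeled cells concentrated in layer 5b.

If separation remains poor, borrow a confocal with a 594 line or white-light laser, and keep the sections cold and dark meanwhile. For the next injections, pair 555 with 647 or 488, and include a single-tracer pup for each dye.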